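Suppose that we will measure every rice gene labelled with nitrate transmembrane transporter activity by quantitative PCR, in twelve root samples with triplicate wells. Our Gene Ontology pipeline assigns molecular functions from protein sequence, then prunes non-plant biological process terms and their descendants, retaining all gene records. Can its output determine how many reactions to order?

A blanket exclusion precedes a count, which often means that unusual true cases will be missed. Indeed, this pruning can remove real root biology, because epidermal cell fate specification lies beneath a term that has been forbidden in plants.

To change the order, however, that loss would have to remove a gene from the transporter list. The list depends on a molecular function, assigned before pruning, while only biological process labels are deleted. A transporter could lose a valid developmental label and would still be counted.

Use the output as it stands. Allow 36 reactions per listed gene, so 720 for twenty genes, and add the usual reference genes, controls and pipetting surplus.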